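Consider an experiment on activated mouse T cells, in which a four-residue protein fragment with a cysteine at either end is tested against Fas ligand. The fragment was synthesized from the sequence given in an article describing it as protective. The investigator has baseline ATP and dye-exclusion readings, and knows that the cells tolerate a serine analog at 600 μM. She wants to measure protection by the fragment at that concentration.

A sequence does not fully specify a peptide. When cysteines occupy the ends, an acetylated, amidated fragment can protect cells that its uncapped counterpart severely damages. The serine analog offers no reassurance, because it lacks the thiols.

Begin by comparing the certificate with the article's methods. Articles often omit the caps, Ac- and -NH2, from their shorthand, while suppliers default to free ends, H- and -OH. If the ends are free, predict toxicity and little rescue at 600 μM, and have both fragment and control remade with caps.

Reduce the capped fragment with dithiothreitol, matching carryover in the controls, and titrate it alone over about 10–600 μM under assay conditions. Percentage viability is 100 × (treated − blank)/(untreated − blank). Add doses that leave about 90% or more together with Fas ligand, and require that both ATP and membrane integrity be preserved.

The toxicity of free ends is only thinly documented, so titrate both forms when possible. It is not established for cyclic peptides, whole proteins or peptides with only internal cysteines.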